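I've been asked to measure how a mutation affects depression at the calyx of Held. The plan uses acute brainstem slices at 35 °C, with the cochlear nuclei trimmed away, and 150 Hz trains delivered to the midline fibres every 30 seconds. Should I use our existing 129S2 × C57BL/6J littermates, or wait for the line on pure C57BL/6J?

I'll be imposing activity on a pathway that can generate its own, and a system that stimulates itself has less response left to give. In living hybrids, spontaneous firing near 60 Hz probably depresses the calyx so far that sound adds little. That's why sound-evoked work calls for young C57BL/6J mice and cells below 20 Hz.

But this requires spikes to keep arriving between stimuli. My fibres will be cut off from both the ear and their cell bodies, so they'll be silent until I stimulate them, and thirty seconds allows recovery. The strain's firing rate in life can't hold down this baseline. I'll use the existing littermates and normalise each train to its first response.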